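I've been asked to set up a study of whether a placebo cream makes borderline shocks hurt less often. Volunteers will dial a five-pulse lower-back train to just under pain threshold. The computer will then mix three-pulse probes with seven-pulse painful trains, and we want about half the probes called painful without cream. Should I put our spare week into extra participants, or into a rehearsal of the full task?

Extra participants would buy precision, provided the probes land where I think they will. But the level is chosen by someone in charge of the stimulus, and used on someone waiting for it. A sensation that a person commands and foresees probably hurts less than one that just arrives, and stronger stimuli in between may sensitize them too. A setting made in the gentler circumstances would then be too high.

Here the dial is the gentle circumstance, so my probes should err towards pain. With most of them already above threshold, the cream could ease them somewhat while changing fewer yes/no answers than we planned for. I might call a working placebo useless.

So I'll rehearse. A self-set threshold can feel so much worse at test that aiming below it and dropping two pulses still leaves roughly three quarters of probes painful. Asking people to dial again won't remove that.

On a scale from −50 to +50, with pain beginning at 0, I'll have them aim for −5. Then I'll run the real, unpredictable sequence without cream and count probes rated above zero. If that's well over half, I'll try two pulses or a target of −10. Neither is proven, so I'll rehearse again, checking that the split is near even and that the long train still hurts.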